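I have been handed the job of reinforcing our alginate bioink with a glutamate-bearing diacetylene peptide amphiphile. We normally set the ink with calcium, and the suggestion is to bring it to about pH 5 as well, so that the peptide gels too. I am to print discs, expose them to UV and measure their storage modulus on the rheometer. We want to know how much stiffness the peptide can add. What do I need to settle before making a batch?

The pH under the lamp matters most. Acid often gels negatively charged amphiphiles, but I need this one to polymerize. At least one peptide of this kind reacts strongly at pH 7, more weakly at pH 5 and hardly at all at pH 9. In cross-linked PEG, curing it at pH 5 costs about half the stiffness. I cannot carry that figure over to alginate, but acidifying could make me underestimate what our peptide offers.

Calcium is a separate question. That same peptide still stiffens calcium-set alginate severalfold under UV, although it is not known whether calcium takes something away from the reaction. I will look at that directly.

First, I will make 5 mM peptide samples in salt-free water at pH 5, 7 and 9, and a fourth at pH 7 with our calcium salt. I will record their spectra, give each the same 15 minutes of UV, and record them again. My score is the increase in absorbance integrated from 400 to 700 nm. Cloudiness would distort that score, so if any sample turns cloudy I will dilute all four equally and repeat.

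If the salt-free neutral sample gains most, I will keep that condition and try adding calcium after irradiation, provided the discs hold their shape that long. If the calcium sample shows a clear gain that is at least as large, I can set the ink first. The same rule applies to the other pH values.

Next, I will adjust the alginate and peptide stocks separately, to pH 7 by default, and combine them before exposure, since such peptide solutions are said to pipette badly afterwards.

Finally, I will measure the shortlisted inks with and without UV, alongside peptide-free discs, because color alone cannot tell me the modulus. I will make the first batch at pH 7, without the acid, and let the rheometer choose the final formulation.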